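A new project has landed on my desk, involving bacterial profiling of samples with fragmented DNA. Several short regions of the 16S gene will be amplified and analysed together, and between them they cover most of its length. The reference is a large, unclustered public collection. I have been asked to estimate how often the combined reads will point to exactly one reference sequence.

What matters is whether each entry differs from every other somewhere we actually read. In a crowded collection, many differ from a neighbour only in the gaps. Adding regions therefore cuts the number of candidates sharply without usually cutting it to one. For six regions covering 80% against Greengenes, I should expect roughly 40% uniqueness, about double that of V4. Other designs need their own count. I will extract our sequenced bases from every reference, group entries matching across all regions, and base the plan on the fraction that amplify and have no partner.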